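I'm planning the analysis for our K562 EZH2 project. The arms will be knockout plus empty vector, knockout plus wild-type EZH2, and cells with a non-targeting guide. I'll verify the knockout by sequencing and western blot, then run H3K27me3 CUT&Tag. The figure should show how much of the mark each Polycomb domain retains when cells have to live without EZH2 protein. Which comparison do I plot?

I remember that empty vector can be a misleading zero for scoring variant activity. Bulk K562 knockouts keep more H3K27me3 with it than with catalytically dead EZH2, so subtracting it can hide weak variants.

My figure, though, is about losing the protein. A verified, unrescued knockout is exactly that condition, and any compensation the cells manage belongs in the answer. Supplying dead EZH2 would restore the protein whose absence I want to study. I'll plot the empty-vector knockout against the non-targeting cells, with wild-type rescue showing which changes reverse.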